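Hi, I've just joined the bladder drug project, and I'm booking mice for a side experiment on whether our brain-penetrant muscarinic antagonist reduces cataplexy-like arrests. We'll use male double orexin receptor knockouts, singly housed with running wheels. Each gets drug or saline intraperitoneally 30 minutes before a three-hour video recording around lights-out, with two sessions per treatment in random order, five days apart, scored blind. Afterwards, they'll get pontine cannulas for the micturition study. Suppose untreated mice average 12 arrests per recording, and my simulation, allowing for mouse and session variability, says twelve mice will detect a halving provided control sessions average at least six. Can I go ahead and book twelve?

The twelve arrests come from untreated mice, while my controls will have been picked up and injected half an hour before filming. I need to see whether that could use up the margin between twelve and six. Handling can disturb sleep and running for tens of minutes, but much of that should pass before recording starts. Even if it abolished arrests for the whole first recorded hour, an even spread would leave eight. Since arrests cluster during active wakefulness after dark, losing the earliest part should cost less than that.

Could the control rate fall for another reason? Wheels and darkness both favour these episodes, and single housing avoids interruption by cage mates. Some mice will have few arrests and others many, but the simulation already allows for mouse and session variation, and each animal supplies its own comparison. I would be counting that uncertainty twice if I added animals for it.

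I also wonder about carryover. Five days should be ample for a typical small-molecule muscarinic antagonist, and random order keeps growing familiarity with injections from consistently favouring either treatment. The pontine cannulas could disturb circuits controlling atonia, but they go in afterwards, so they cannot affect these recordings.

Finally, the drug might change running or wakefulness and alter arrests indirectly. That bears on the eventual mechanism, but the question here is whether arrests become less frequent, and blind scoring of this crossover answers it. None of this gives me a good reason to expect controls below six.

Yes, book twelve and run the experiment as designed. Taking your baseline and simulation as given, I am fairly confident that saline sessions will average enough arrests to detect a halving.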